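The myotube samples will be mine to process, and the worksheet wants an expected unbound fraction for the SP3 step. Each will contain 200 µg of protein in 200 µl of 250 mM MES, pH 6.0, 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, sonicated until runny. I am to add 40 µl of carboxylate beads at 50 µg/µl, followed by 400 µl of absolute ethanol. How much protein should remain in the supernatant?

DNA fouling the beads is the standard fear, but these lysates will be thoroughly sheared. I should think more about where my intuition comes from, since it concerns intact proteins in aqueous solution, and this tube will offer neither. A property belongs to a molecule under particular conditions, and carrying it across a drastic change can put an estimate out severalfold.

My instinct says that more than half will stay behind: native albumin withstands plenty of ethanol, SDS gives proteins the same charge as the beads, and protocols favour pH 7 or above. But capture probably works by aggregation of denatured chains, with ethanol weakening detergent binding and the strong buffer masking charge. My estimate would be too high, and I might then accept a faulty preparation as normal.

The figure has to come from how SP3 actually performs, and from pH 6.0 MES with these detergents it misses less than a tenth of even pure albumin. Cell lysates also bind well, and the N-ethylmaleimide can stay. A tenth of my input is 20 µg in 640 µl, or about 0.03 µg/µl. That is dilute enough for background to matter, so my standards need the same buffer and ethanol. I will multiply concentration by supernatant volume and divide by 200 µg. Anything well above 10–20% will send me to the blank, ethanol fraction, bead amount and shearing. I am entering "about 10% or less" and leaving the pH alone.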